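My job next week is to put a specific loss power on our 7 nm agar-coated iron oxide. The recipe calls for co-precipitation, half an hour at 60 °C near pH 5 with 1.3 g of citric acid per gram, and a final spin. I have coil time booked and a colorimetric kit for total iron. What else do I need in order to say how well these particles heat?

The heating signal comes from magnetic particles, while the kit's color comes from all the iron. After this recipe, often only about half is magnetic, so I'd undersell the particles.

I need the finished fluid's moment at 250 K, up to 5.5 T. With water subtracted, the straight high-field stretch extrapolates to m₀ at zero field. Assuming a core magnetization σ of 50 A·m²/kg, my oxide concentration is c = m₀/(σ × aliquot volume). I'll compare its iron, roughly 0.7c, with the kit's total and quote power/(c × heated volume) alongside σ.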